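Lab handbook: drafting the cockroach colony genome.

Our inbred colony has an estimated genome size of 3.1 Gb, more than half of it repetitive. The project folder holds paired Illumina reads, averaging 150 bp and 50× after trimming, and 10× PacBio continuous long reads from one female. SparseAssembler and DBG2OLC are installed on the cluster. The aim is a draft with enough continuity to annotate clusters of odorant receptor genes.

Steps 2 and 3 matter most. Giving DBG2OLC every contig can shorten and fragment the draft.

1. Build contigs with SparseAssembler, without scaffolding, and tabulate their lengths and depths. They will be the landmarks by which long reads are matched to each other.

2. Plot depth against length and locate the stripe formed by long contigs. This is single-copy sequence. Expected k-mer depth is C × (L − k + 1)/L, where C is trimmed coverage, L is read length and k is the assembly k-mer size. At k = 51, ours is about 33, so centring on 50 would be wrong.

3. Keep only contigs longer than 300 bp within the stripe. Begin at 0.5 to 1.5 times its centre, about 17 to 50 if it lies at 33, and adjust by eye. Deeper contigs tend to be repeats that join unrelated reads, shallower ones are often erroneous, and tiny ones say little about position.

4. Do not loosen the limits just because most contigs and perhaps 40% of their bases disappear. Long reads can bring that sequence back.

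5. Run DBG2OLC on the survivors and long reads of at least 1 kb, starting with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. These settings, including chimera removal, are intended for low coverage.

6. Run all contigs separately with identical settings, because the benefit has not been widely tested. Then tune cutoffs and parameters against both N50 and total length. Set `LD 0` whenever contigs change, since the compressed reads depend on them. For outbred animals or males, test a lower floor to preserve real half-depth sequence.

7. Call consensus with the contig set used for that run, then polish with Illumina reads to correct remaining errors.

8. Check BUSCO recovery and map the short reads, expecting high proper pairing and single peaks for depth and insert size. Bigger assemblies can conceal misjoins or duplication. Repeats will remain incomplete, so the draft may fall well short of 3.1 Gb.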